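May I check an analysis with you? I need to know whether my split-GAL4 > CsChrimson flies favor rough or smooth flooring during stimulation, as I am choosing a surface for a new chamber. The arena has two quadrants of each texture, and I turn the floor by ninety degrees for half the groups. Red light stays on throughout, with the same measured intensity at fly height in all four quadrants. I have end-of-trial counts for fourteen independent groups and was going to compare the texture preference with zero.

Your planned test is suitable. Zero becomes misleading when one option is lit and the other dark, because even empty split-GAL4 flies carrying the effector can collect under red light. In that design, neuronal valence has to be judged against those matched controls. Here both textures are equally illuminated, so a fly gains no light by crossing a boundary, and a liking for red cannot favor either floor.

Score each group as (flies on rough − flies on smooth) / total flies. Keep both floor orientations in the analysis, since their equal numbers balance out fixed positional preferences. Plot the fourteen scores to check for extreme values, then run your two-sided one-sample t-test. With s as the standard deviation of the scores, the 95% confidence interval is the mean ± 2.16 × s/√14.

A wholly positive interval means these flies favor rough flooring under your stimulation conditions, and a wholly negative one means they favor smooth. An interval covering zero leaves the direction unresolved. That is the comparison you need for choosing the surface.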